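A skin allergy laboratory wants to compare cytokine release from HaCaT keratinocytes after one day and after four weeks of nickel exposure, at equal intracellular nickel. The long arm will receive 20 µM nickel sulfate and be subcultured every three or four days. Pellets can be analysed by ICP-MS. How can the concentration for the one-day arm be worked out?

Medium concentration alone does not fix cellular metal content. Passaged A549 cells in 1 µM chromate settle near a third of their day-one level. Nickel in keratinocytes could go either way, so measure both exposures at 20 µM, with untreated controls.

Let A be metal per total cell volume at 24 hours, and L the level from a two-week pilot. If uptake is proportional, dose d delivers A × d / 20, so matching requires d = 20 × L / A µM. Test doses around d, and adopt the one that actually delivers L.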